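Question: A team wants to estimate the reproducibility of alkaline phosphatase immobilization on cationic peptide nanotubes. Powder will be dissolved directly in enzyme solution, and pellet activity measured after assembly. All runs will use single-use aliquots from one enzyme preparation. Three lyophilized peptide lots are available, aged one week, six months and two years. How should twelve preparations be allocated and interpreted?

Model answer: Variation in enzyme quality is the obvious concern, but aliquots of one preparation take care of it.

What remains uncontrolled is how far the support has assembled when the catalyst first touches it. Where free subunits inhibit and finished structures do not, any head start in assembly improves activity. RubisCO responds this way to some cationic dipeptides, whose powders can form nanotubes during storage.

Phosphatase may or may not be susceptible. If it is, older lots could perform better, and the team would mistake a storage effect for unreliable synthesis. Further replication would only measure that effect more precisely.

Before committing the twelve preparations, compare enzyme alone, enzyme with fresh monomer, and enzyme with isolated tubes, matching peptide concentrations. If monomer inhibits, every replicate should begin with enzyme-free assembly, starting at 10–20 mM for three days at room temperature. Remove unassembled peptide by pelleting at about 400,000 g for one hour at 4 °C, resuspend in fresh buffer, and then load for 16–20 hours in the cold. Make four independent preparations per lot this way, and estimate variation within and between lots.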